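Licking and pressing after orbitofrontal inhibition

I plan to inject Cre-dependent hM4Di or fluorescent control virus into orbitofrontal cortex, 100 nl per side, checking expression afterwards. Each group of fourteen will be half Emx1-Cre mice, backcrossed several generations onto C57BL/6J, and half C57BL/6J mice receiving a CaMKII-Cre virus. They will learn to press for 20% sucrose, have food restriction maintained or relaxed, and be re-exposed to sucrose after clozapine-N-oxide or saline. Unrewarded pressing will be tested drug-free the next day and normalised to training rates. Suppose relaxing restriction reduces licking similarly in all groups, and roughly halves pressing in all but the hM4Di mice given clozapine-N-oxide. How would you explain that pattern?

Let's separate the two measurements. Licking tells us how the mice respond to sucrose while tasting it. Unrewarded pressing the next day tells us whether they stored that new value and can use it. Our inhibited mice lick less, so they register the change in hunger, yet they press as though sucrose were still worth as much.

If that reading proved wrong with every control looking fine, where would we have slipped? We might suspect pooling, since the two kinds of mice could differ in learning or response rate. But each group has the same mix, both are largely C57BL/6J, and we normalise each mouse to its own training rate. A baseline difference can't plausibly erase a halving in just one group. The two targeting methods might inhibit with different strength, which we can see by plotting them separately, but that would dilute a real effect without inventing one.

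Could the drug itself be responsible? Fluorescent controls given clozapine-N-oxide still halve their pressing, as do hM4Di mice given saline, so neither drug nor receptor alone explains it. What those controls can't see is an effect of inhibition that outlasts re-exposure. It would have to remain strong a day later to disrupt the test directly, which is unlikely when a dose acts for hours. It could well cover early consolidation, though, so we can't separate forming the memory from stabilising it.

We would therefore explain the pattern as a failure of incentive learning. Activity in orbitofrontal excitatory neurons during or shortly after re-exposure is needed to update the remembered value of sucrose that later guides pressing. The immediate, hunger-dependent response to sucrose survives inhibition, so licking falls normally, but the next day those mice still act on the higher value they learned while hungry.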